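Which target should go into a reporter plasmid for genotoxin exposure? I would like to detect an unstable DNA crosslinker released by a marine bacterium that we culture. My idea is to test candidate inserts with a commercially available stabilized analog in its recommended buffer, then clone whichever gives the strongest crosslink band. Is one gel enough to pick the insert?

Your strongest band could mark an insert the real compound barely crosslinks. A mostly cyclized colibactin analog at pH 5 readily crosslinks GC-centered sites that bacterial colibactin at pH 7.4 rejects, so check your pair.

Expose single-site inserts to your culture, with an isogenic nonproducer as control, to find one good and one rejected site. Test the analog on both, below saturation, in its buffer and your medium, with vehicle lanes. Compare crosslinked fractions within each agent. Unless the rankings agree, and a wider panel and base mapping confirm it, clone the culture's favorite.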